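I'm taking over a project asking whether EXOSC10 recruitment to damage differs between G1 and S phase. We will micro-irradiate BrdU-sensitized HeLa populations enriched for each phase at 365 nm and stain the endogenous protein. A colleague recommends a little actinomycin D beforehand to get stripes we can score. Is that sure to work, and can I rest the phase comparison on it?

Yes, it gives more prominent stripes in this system. Untreated HeLa cells hold so much of their EXOSC10 in nucleoli that stripes are hard to image, and I could end up comparing two sets of unreadable nuclei. After 1 h at 40 nM, the protein shifts into the nucleoplasm and the stripes show up better. Whether the gain is equal in G1 and S isn't known, so I'll pilot both.

1. I'll sensitize with BrdU for long enough to label both populations comparably, and confirm their phases with a cell-cycle marker.

2. For each phase, I'll give one dish 40 nM actinomycin D and another vehicle for 1 h before irradiation. Keeping the dose low is essential. It inhibits RNA polymerase I in preference to polymerase II, and inhibiting polymerase II impairs EXOSC10 recruitment.

3. I'll irradiate all dishes alike, fix at 30 min, and stain for EXOSC10 and γH2AX. Imaging settings will be identical, and fields will include unirradiated neighbours.

4. I'll inspect the pilot. Clear vehicle stripes in both phases would let me omit the drug. Otherwise, I want better stripes with no increase in γH2AX. More γH2AX, or released EXOSC10 that makes no stripes, means trying a lower dose. I'll edge upward only if the protein stays in nucleoli.

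5. I'll score the percentage of γH2AX stripes containing EXOSC10 in 20–30 cells per preparation for each phase, and repeat with independent preparations.

Those percentages won't measure recruitment in untreated cells. Release from nucleoli probably explains the improvement, but the drug might also boost recruitment, perhaps through extra damage along the track. Any follow-up on timing or repair will need a drug-free control.

If the pilot shows that the drug is needed and passes the γH2AX check, both phases will get the same dose, and I'll report G1 versus S in pretreated cells.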